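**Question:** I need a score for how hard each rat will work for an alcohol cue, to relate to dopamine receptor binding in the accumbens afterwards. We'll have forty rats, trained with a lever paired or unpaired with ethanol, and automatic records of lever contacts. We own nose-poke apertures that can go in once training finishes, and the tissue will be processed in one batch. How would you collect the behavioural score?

**Best answer:** You're hoping to measure a lasting trait with a task the animals will only just have met. Early scores on a new task can reflect who investigates most or learns fastest, as well as who wants the outcome. If you took the first day's pokes and then collected brains, rats that value the lever might score near zero, and you could miss a relationship with binding with no chance to retest.

An initial test can miss reinforcement by ethanol cues. It may show on days two and three, or only on day four, and solely in sign-trackers, the rats that engage the lever. Exploration hasn't been proved responsible, and a short habituation can leave the first test empty. Reports are mixed, with one session commonly enough for food cues elsewhere, so verify the time course before taking tissue.

I'd identify sign-trackers from your records, swap the port for the apertures, and run four daily tests without ethanol. Present the lever for 2.5 seconds after each of the first three active pokes, then on variable-ratio 2, for 30 minutes from the first active poke. Use planned, corrected comparisons across sessions to see whether preference in paired rats exceeds that in unpaired rats, and whether sign-trackers carry it. Define each rat's score in advance, for example as active minus inactive pokes over all four days.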